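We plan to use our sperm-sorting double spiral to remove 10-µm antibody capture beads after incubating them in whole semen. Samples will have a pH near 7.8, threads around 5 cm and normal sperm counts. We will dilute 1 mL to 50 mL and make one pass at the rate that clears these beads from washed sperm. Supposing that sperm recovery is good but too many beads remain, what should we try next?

The particles and channel would be the same as in your successful setting, and only the surrounding fluid would differ. When a fluid contains cohesive material, its dilution factor can be a poor guide to its behaviour. A device that concentrates particles may concentrate that material too, making one region of the channel quite unlike buffer.

For viscous semen, the affected region is probably the inner wall, where your beads should travel. The explanation is unconfirmed, but beads of this size do shift outward, and more than four fifths can accompany the sperm, whose position stays normal. You might then blame the antibody coating or abandon a perfectly good flow rate. You might also reject repetition, since 85% carryover repeated four times would still leave about half the beads.

That calculation fails because carryover changes between passes. The first one or two mainly condition the fluid, apparently by breaking up or discarding gel, and the later ones remove beads efficiently.

Keep the flow rate, return the outer output to the inlet, and discard the inner output, saving it only if you need the beads. Start with four passes in all, checking that the final 3 mL or so exceeds your dead volume. Count beads and sperm each time, and image the beads to confirm that they move back inward. Stop when you reach your purity target. If they never move back, increase the dilution or wash before loading.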